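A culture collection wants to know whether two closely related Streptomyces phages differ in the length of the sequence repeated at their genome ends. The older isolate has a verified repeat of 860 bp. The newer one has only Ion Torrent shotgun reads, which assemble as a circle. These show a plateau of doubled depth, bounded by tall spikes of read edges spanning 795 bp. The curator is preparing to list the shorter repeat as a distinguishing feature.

Start with the molecule. Two repeat copies collapse into one during assembly, doubling the depth. Mean coverage over the next 100 bp divided by that over the previous 100 bp therefore approaches 2 on entering the repeat and 1/2 on leaving. Internal breaks are scattered, whereas molecular ends recur, producing spikes.

Now suppose the library lacks a bases at the left tip and b at the right. Each spike moves inward, and its coverage step moves too, since only the internal copy covers the missing stretch. Hence:

True length = observed length + a + b.

Neither sharpness, agreement nor replication reveals a or b. In Ion Torrent libraries, one can be zero and the other around 75, although evidence is too limited to make that a bound. Thus the ends are approximate, 795 bp is a likely minimum, and the 65 bp difference is unproven.

Measuring a and b requires bypassing the library. Sanger-sequence virion DNA outward from primers 150–250 bp inside each boundary. Where one copy ends, the signal halves and an untemplated A appears. Take the preceding base as each terminus, then compare lengths.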